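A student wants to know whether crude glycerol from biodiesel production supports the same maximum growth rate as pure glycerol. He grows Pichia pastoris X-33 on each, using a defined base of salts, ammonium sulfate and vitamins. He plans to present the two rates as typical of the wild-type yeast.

**Would equal rates prove that the feedstocks are equally good?**

No. X-33 has an impaired His4 enzyme (C557G), so slow histidine synthesis could hold back both cultures and conceal a difference.

**How should he measure the maxima?**

He should supply L-histidine in precultures and test cultures, starting around 40 mg/L for dilute cultures, and double it until the exponential slope of ln(OD) against time stops rising.

**Would those rates represent the wild type?**

Not necessarily, because over 70 additional mutations from GS115 remain. That claim calls for the ancestor, Y-11430 (CBS7435).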